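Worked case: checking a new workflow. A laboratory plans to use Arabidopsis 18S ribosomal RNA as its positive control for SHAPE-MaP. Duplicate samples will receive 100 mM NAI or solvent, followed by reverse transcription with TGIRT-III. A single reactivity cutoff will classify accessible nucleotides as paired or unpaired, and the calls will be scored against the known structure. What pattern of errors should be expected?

Notice that one threshold serves several classes of object. This works when all classes respond about equally. Otherwise, true positives in the quietest class fall below the line, and the errors gather there.

The classes here are the four bases, and a missed positive is an unpaired nucleotide called paired. Because ribosomal loops contain many adenines, a weak response from that base could make successful probing look like a failure.

That is the provisional expectation. With NAI and TGIRT-III, adenine can show the least increase in mutation rate, although it is prominent in other SHAPE protocols. Its strong signal in stop-counting assays hints that the adducts form but are inefficiently read as mutations. The ranking rests on one protocol and supplies no order for the other bases.

Before applying the cutoff, plot cumulative distributions of treated and control rates for each base. Next, ask whether known unpaired adenines score above paired ones. If so, try normalizing each base separately. If not, leave adenines unclassified and omit their folding constraints, since rescaling would magnify noise. Neither correction is proven, so retain one only if agreement with the known structure improves.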